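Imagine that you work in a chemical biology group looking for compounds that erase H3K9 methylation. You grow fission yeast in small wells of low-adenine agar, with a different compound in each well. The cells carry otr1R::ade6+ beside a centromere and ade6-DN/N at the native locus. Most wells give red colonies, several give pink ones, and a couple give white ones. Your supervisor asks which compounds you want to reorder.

Before you rank anything, grow clr4∆ with the same reporter and ade6 allele, on the same agar with the same solvent, beside the parent. That shows you what having no H3K9 methylation looks like. You may expect white, and with ade6-m210 you would be about right. With ade6-DN/N, expect a definite pink. So reorder first the compounds whose colonies match that pink.

Why pass over the white wells? A compound cannot remove more of the mark than deleting the enzyme does. Mutations affecting chaperones or transcription can give whiter colonies, and so can shutting down a pigment gene. A compound might imitate any of these.

Next, measure reporter RNA to confirm desilencing, and tlh RNA to distinguish general heterochromatin loss from an RNAi defect, which leaves tlh largely silent. Finish with H3K9me2 ChIP, looking for background at dg and tlh relative to act1.

Remember that this color guide rests mainly on mutants, and not every lab sees the same pattern. Test it by taking a white well through those assays too.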